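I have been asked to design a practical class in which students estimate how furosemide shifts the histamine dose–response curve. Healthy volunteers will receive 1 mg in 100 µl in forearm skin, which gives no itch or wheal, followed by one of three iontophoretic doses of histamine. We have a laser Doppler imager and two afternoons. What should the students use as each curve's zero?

I could call the starting flare zero, but I would be inferring one response from the absence of others. That fails whenever the visible outcome needs more than the underlying event. I remember that a nuclease can cut efficiently near a fission yeast chromosome tip and still look inactive in a killing assay, because the cells replace the end and survive.

For us, the event is vasodilation, and the outcomes that need not follow are itching and swelling. If the injection raises flow by itself, the furosemide curve will start high, and students will conclude that small histamine doses have become more potent.

Flare can be present without either symptom, at around 3 cm² for saline and 3–4 cm² more for this dose. The literature is divided, so I will pilot it on our imager.

Each curve gets a measured zero: furosemide alone for one, and 100 µl saline alone on the opposite arm for the other. Students will scan before injection, every minute for ten minutes, and at the histamine reading time. They will subtract each zero before comparing curves, noting that overlapping areas make the correction approximate.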